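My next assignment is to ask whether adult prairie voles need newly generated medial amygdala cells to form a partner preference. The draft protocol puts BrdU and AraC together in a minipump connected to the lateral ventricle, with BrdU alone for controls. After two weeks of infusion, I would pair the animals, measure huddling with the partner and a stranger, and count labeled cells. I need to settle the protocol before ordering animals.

My first concern is whether either drug will act where I am looking. In rats, ventricular BrdU labels few or no cells in lateral regions, and ventricular AraC leaves medial amygdala counts about unchanged. The likely reason is that effective levels occur only near the ventricles. I cannot assume that voles behave identically, but this is a good reason to check. Otherwise I might read empty sections and normal huddling as evidence that new amygdala cells are absent or unnecessary.

I will label by intraperitoneal injection, which is workable for this region in rats and is my best bet here. General practice is 50–200 mg/kg once daily across the treatment window. I want the lowest dose that gives dependable counts in voles without impairing growth, so I will track body weight. All groups get the same injections, and I will regard the counts as relative.

Next comes the part that decides whether the project can work. I need a few voles on ventricular AraC and a few on vehicle, at the age and dose planned for the main experiment and for the full two weeks. In each brain I will count the medial amygdala and a periventricular region. The latter is my positive control, showing whether the infusion suppressed anything.

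For each region separately, I will calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count).

A lower amygdala count lets me proceed, although I must remember that ventricular AraC can affect other regions at the same time. No drop in either place sends me back to the pump, dose and sample size. A drop only beside the ventricle means that this regimen cannot answer my question. I would then try local infusion and confirm that it lowers the amygdala count before trusting it.

I will order only the pilot animals now. The pairing experiment waits until I have demonstrated knockdown in the vole amygdala.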